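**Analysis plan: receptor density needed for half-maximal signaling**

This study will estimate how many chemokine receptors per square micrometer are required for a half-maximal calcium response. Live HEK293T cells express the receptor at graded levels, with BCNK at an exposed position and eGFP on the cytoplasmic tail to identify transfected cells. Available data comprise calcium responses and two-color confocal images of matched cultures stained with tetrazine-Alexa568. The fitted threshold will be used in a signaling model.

**Rationale.** The density axis will rest on brightness-calibrated eGFP counts, with dye labeling efficiency measured against them. Any undercount carries straight into the threshold, and a plausible efficiency near 20% would make cells appear to need a fifth of the receptors they really do.

We will not infer efficiency from solution kinetics, because labeling on cells shifts after an initial 1-2 minute surge to slow accumulation. We will also not attempt saturation. Extended or warmed incubations add only modest signal, and dye above about 1.6 µM may compromise cell health for limited return.

**Procedure.**

1. Included cultures will have been pre-chilled and stained on ice at 1.5 µM for 5 minutes.
2. Molecular brightness, B = count rate / particle number, will come from fluorescence correlation spectroscopy of each fluorophore in solution at matching optical settings. The dye standard will first be unquenched for 30 minutes with BCNK in 500-fold excess.
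3. Each condition will contribute 15-40 equatorial cell images, acquired in photon-counting mode below saturation. Both channels will share a membrane mask.
4. Molecule numbers will be N = mean counts / (pixel dwell time × B). The eGFP number will be divided by 0.8 to cover dark protein.
5. Efficiency will be N(dye) / N(eGFP). Density will be N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.
6. Calcium response will be fitted against this density. Any dye-only densities will first be divided by the efficiency measured for that site and ligand state.

**Controls.** We will require negligible staining without BCNK and constant efficiency across expression levels. A saturating 1:1 fluorescent ligand, adjusted for its unlabeled portion, should read 100% occupancy on the receptor lacking BCNK. Ligand will be titrated before use on the mutant, whose binding may be weaker.

**Uncertainty.** Evidence for low labeling is limited and not uniform between laboratories. The analyst must therefore check the efficiency in these cultures before fitting, and no default correction factor will enter the final estimate.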